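A score fed by two quantities can credit one with differences that belong to the other.

In drug-treated balls of tumour cells, total LysoTracker Deep Red fluorescence looks like a measure of stress. But the dye labels the living outer layers, so large untreated spheroids outshine small arrested ones simply by having more viable tissue.

In visual search, people are scored on learning to ignore a place where distractors often appear. Easily distracted people have more to suppress and tend to score higher, so correlates of distractibility get attributed to learning.

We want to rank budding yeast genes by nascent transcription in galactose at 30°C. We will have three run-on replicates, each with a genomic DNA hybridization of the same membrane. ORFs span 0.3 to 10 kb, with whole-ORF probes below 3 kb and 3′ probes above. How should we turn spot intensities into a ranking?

These genes also vary in something besides the property being ranked, and it may leak into their scores.

| Score | Intended meaning | Other contributor |
|---|---|---|
| Total fluorescence | Stress | Viable tissue |
| Suppression | Learning | Distractibility |
| Run-on signal | Transcription | ORF length |

The direction has to be learned from yeast arrays. Even after genomic DNA normalization, run-on declines with length more than Pol II ChIP does, so short genes rank too high. Treat that excess as an artifact, assuming ChIP's slight decline is real.

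Divide by genomic DNA, normalize and average. Obtain coding-region ChIP in galactose, and convert both log2 datasets to z-scores. Within each probe class, fit each assay against length by lowess, starting with a 20% span. Bias is the run-on curve minus the ChIP curve. Using the original run-on log2 mean and SD, rank on (run-on z − bias) × SD + mean.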